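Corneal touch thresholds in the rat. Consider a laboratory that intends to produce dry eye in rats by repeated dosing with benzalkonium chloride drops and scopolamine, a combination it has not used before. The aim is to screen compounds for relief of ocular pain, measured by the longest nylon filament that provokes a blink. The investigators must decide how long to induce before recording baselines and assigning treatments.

Run a small pilot with saline controls before fixing the baseline day. With veterinary monitoring and humane endpoints in place, induce continuously and record slit-lamp findings and masked filament thresholds on days 0, 7, 10, 14, 21, 28 and 35. Touch only unulcerated areas, and record every absent response.

Simply allowing a week or two is unreliable. Young male albino guinea pigs on continuous 0.2% benzalkonium chloride plus scopolamine are hypersensitive by day 21, yet working experience shows that their corneas first become swollen, sometimes ulcerated and almost numb around day 10. An early reading there is easily mistaken for permanent denervation or a failed model. Rats may pass through a similar phase, and the pilot can reveal it, though it cannot explain it.

Continue through any early numbness as welfare allows. If hypersensitivity never appears and holds, revise the model. If it does, take future baselines from that point, even before day 21, provided ulcers have largely healed. Then maintain induction throughout treatment and judge each compound against concurrent untreated model rats.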